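A cell biologist would naturally assume that blocking nuclear import merely moves a tagged protein from nucleus to cytosol. Yet with importazole both pools can shrink, possibly because expressing the introduced gene also requires import. Nuclear loss then overstates the defect, however often it is measured. A treatment that affects how a signal arises biases every replicate alike.

**Exercise**

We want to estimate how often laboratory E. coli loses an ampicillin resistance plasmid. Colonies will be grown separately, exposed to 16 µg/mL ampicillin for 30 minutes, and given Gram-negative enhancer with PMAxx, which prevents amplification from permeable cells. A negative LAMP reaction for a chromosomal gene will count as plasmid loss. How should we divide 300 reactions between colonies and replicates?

**Solution**

The import assay assumes unchanged expression, and this one assumes that survivors still exclude dye. But ampicillin and enhancer together can silence resistant cells, perhaps through sublethal wall stress. Plasmid carriers would be scored as cured, inflating the loss estimate. Neither replication nor live and heat-killed controls would expose this.

Spend the first 36 reactions on choosing the stain: known carrier and plasmid-free strains, with and without ampicillin, under no dye, 25 µM PMAxx, and dye plus enhancer, in triplicate. Keep the condition where exposed carriers stay near the live signal and exposed plasmid-free cells turn negative. Expect dye alone, whereas a tetracycline marker would probably need enhancer. Then favour more colonies over more replicates, reserving wells in every run for the routine controls and both ampicillin-exposed strains.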